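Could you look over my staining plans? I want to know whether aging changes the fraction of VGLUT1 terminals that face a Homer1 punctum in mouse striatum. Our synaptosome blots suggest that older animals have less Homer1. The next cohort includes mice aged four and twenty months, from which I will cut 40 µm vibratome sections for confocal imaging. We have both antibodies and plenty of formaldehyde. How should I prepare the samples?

Most people would start with formaldehyde perfusion, and that is right for your experiment. The fixative creates false pairs when synaptosomes float freely and clump during fixation. Your synaptosomes supplied only the blots. The images will come from sections, in which the surrounding tissue holds each terminal in position.

Under your approved animal protocol, perfuse with PBS followed by 4% formaldehyde. Postfix every brain for the same few hours at 4°C, since unequal fixation can change staining. Cut sections at matched striatal levels, then block and permeabilize for an hour in 5% normal serum with 0.3% Triton X-100. Apply both primaries overnight, wash, add secondaries, wash again and mount.

Take stacks at a consistent depth where both antibodies have penetrated. Include unstained sections from each age, because lipofuscin accumulates in older brains and can resemble puncta in several channels. Score apposition blind to age, estimate chance pairing by rotating one channel, and treat each mouse as one replicate.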